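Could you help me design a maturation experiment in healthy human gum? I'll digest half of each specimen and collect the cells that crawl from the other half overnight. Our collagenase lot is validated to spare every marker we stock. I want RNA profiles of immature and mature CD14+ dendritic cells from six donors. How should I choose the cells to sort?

Most people would worry about enzyme stripping the markers, but your validation covers that. What catches my eye is that one sample must move to be collected. Whenever collection changes who is represented, the average shifts even if no individual changes. In fly wing discs, slow-growing mutant patches cover less area in males, for unknown reasons, so a female-rich sample can resemble a rescue.

Your equivalent of the sex ratio may be the share of macrophages. In healthy human dermis, CD14+CD1c− macrophages can stay put while CD14+CD1c+ dendritic cells emigrate. If gum does likewise, macrophage genes will falsely seem to switch off with maturation.

That is only a suspicion, and even the skin reports are mixed. First stain the digest, the emigrants and a digest of the leftover gum for CD14 and CD1c. Look for CD1c− cells that remain in the tissue and are scarce outside it. If you find them, exclude autofluorescent macrophages and sort CD14+CD1c+ cells from both preparations, setting a fluorescence-minus-one boundary for each and including dim positives.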